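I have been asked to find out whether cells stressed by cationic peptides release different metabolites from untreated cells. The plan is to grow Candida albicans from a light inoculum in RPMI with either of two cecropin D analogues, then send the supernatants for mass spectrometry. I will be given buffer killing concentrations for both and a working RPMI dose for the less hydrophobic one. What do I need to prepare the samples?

I must titrate each peptide in RPMI at my own density and collection time. Borrowing the known dose ratio could leave me measuring leakage. In dilute cultures, the less hydrophobic member of one such pair needs about 30 times its buffer killing concentration to inhibit growth, yet its partner needs no increase. Mine may differ, so my twofold series will run both below and above each buffer value. I will read XTT against untreated cells and check membranes with Sytox Orange. I will collect supernatants at doses giving partial inhibition with mostly intact membranes.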